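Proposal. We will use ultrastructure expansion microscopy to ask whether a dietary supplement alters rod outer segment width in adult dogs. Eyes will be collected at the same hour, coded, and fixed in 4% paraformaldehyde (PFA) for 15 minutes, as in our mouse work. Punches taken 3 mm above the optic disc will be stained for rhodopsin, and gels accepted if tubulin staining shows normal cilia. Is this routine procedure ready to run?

Review. Daily and regional variation would be the obvious objection, but collection time and punch position are both held constant.

My concern is that a preparation developed for one species will be used on another, with its quality judged from a different structure than the one measured. A treatment sufficient for a sturdy protein scaffold may leave delicate membranes too weakly held to survive swelling, and inspecting the scaffold won't reveal that.

Here the cilium is the sturdy part. After 15 minutes of fixation it looks normal in dog retina, while the outer segments are badly damaged and unevenly swollen, probably because their membrane stacks are insufficiently stabilized. The gels would pass inspection, and distorted widths could then hide a dietary effect or imitate one.

The plan needs revising. Remove the cornea, lens and vitreous, and fix the eyecup in 4% PFA for 3 hours, then in 2% PFA for 24 hours, before cutting punches. This preserves dog outer segments better than the mouse schedule, without detectably reducing expansion or moving ciliary proteins such as centrin and CEP290. Keep the 90-minute denaturation in SDS buffer at 95°C, since the long fixation was validated with it. Accept gels only after comparing rhodopsin and cone arrestin staining with an unexpanded section, looking for broken or swollen outer segments.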